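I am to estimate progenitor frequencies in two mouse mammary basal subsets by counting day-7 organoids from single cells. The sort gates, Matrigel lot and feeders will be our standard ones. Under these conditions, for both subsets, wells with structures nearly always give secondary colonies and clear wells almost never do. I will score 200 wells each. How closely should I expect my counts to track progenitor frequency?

My first thought is that I am letting size stand for ability. That goes wrong when one group's true positives are too slight to register, because only that group gets marked down. It happens with luminal mammary progenitors, whose small clones leave about half their productive wells looking empty.

But it requires a pool of productive wells among the apparent blanks. Here clear wells almost never give colonies, visible structures nearly always do, and this holds for each subset in the very conditions I'll use. Those are the circumstances in which inspection is reliable.

I therefore expect close agreement, within ordinary sampling error. I'll count on day 7, divide organoid-bearing wells by wells seeded, and report both frequencies with confidence intervals.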